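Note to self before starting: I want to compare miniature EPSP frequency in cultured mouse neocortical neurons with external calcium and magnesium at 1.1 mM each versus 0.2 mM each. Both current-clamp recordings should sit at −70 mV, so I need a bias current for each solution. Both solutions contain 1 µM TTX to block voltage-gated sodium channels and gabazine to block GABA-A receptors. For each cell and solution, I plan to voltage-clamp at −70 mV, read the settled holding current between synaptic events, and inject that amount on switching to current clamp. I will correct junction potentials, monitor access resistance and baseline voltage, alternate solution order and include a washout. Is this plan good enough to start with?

At steady state, the current that holds a cell at −70 mV in voltage clamp should also keep it there in current clamp, provided that voltage is stable without feedback. Could low divalents break that condition?

Reducing calcium and magnesium lessens surface charge screening and shifts sodium channel activation negative. A persistent sodium current could then make the cell run away once the clamp is released. But both solutions contain 1 µM TTX, and I know the main neocortical sodium channels are sensitive to it, so that route is closed. Low-threshold calcium channels remain, but they are substantially inactivated at this voltage and have little calcium to carry in the low solution.

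Low divalents can also increase cation leak, changing the current required. Measuring the bias separately for every cell and solution already handles that. Series resistance adds little error: an illustrative 100 pA through 15 megohms is 1.5 mV, and I am monitoring access and baseline voltage anyway.

Does reading between events miss an important mean synaptic current? It would if minis overlapped continuously, but at ordinary rates they are brief excursions from the very baseline I want to set. Lower magnesium relieves some NMDA receptor block, although considerable block remains at −70 mV, and any tonic component is included in my reading. TTX prevents spike-driven network bursts, and gabazine removes GABA-A events that might be miscounted.

That leaves detection. A leakier membrane could shrink small EPSPs, but fast synaptic peaks depend heavily on capacitance, and nothing here suggests that the events will sink into the noise. I am comparing observed mEPSP frequency between two solutions, without yet claiming a release mechanism, so this gives me no reason to redesign. Rundown could mimic a solution effect, but alternating the order and washing out address it.

I am fairly confident that the measured holding currents will put both recordings within a few millivolts of the target. The plan is good enough, and I will start with it as written.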